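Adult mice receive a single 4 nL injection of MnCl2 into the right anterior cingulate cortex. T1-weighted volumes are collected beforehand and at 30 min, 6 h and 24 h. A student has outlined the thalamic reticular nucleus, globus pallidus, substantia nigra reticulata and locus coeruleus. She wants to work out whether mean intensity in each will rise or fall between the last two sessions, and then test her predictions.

The dose is only a few nanoliters, given once, so the source will be nearly empty by 24 h. Let M be a region's manganese content, and write dM/dt = J(t) − kM, where J is supply and k is a clearance constant.

For a direct target, J follows the source after a delay L/v. With path length L near 8 mm and speed v near 5 mm/h, that delay is under two hours. Distance thus shifts the curve too little to decide an overnight change. Once J drops below kM, signal falls. She should predict declines in both the reticular nucleus and the distant locus coeruleus.

Downstream of a heavily loaded relay, J can remain above kM. She should predict gains in the nearer pallidum and nigra, plausibly supplied by the striatum.

To test this, she should align and normalize the volumes, compute 100 × (S(t)/S(30 min) − 1) from regional means, and compare times with animal as a random effect. The relay account is a heuristic, and two delayed scans cannot locate a peak.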